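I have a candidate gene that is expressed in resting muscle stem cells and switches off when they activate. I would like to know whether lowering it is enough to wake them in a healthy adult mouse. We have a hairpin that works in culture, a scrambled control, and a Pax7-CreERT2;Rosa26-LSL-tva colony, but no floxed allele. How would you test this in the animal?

The usual first move is to injure the muscle, because RCAS, the vector that enters through TVA, prefers dividing cells. But injury starts activating satellite cells within minutes, erasing the state you want to test. Repeated intravenous dosing can label enough cells without it.

Give tamoxifen and wait three days. Then inject concentrated RCASBP(A), carrying mCherry and either hairpin, by tail vein on three consecutive days. Confirm in a few mice that fibers are unlabeled at 72 hours. Three weeks after the last dose, fix the muscle immediately and image mCherry and laminin with Pax7 or MyoD.

Labeled single cells in controls should be over 95% Pax7+ and under 5% MyoD+. Lost quiescence appears as a higher MyoD+ fraction and more labeled fibers per labeled single cell, even if total Pax7 counts hold steady.

Evidence is thin and results differ between labs, so first measure what fraction of Pax7+ cells you can label. Include TVA-negative mice for background and EdU during dosing to detect bias toward dividing cells. Draw conclusions only about labeled cells.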